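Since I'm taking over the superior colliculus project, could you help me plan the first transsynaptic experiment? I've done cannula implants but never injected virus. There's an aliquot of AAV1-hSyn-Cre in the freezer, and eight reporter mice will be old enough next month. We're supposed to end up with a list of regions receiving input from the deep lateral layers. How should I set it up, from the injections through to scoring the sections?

Pilot two mice first, after practicing dye injections with an experienced colleague. Check that the titer is around 10^13 vg/mL, and use it undiluted, since transsynaptic spread is dose dependent.

Inject 40 to 50 nL unilaterally through a glass pipette at 20 nL/min, waiting ten minutes before withdrawing. Start near 3.5 mm behind bregma, 1.4 lateral and 2.2 below the skull, adjusting from the dye results.

Perfuse at four weeks, cut 50 µm sections, and check placement before injecting the rest. Even a compact injection can infect neighbors, whose targets then look collicular. Stain for Cre, and exclude cases with many periaqueductal gray or reticular neurons as bright as the core, which suggests direct infection. Count reporter-positive cell bodies by atlas region in every third section, keeping regions that recur across well-placed cases.

AAV1 also travels retrogradely, so flag regions that project to the colliculus, such as cortex and nigra, as ambiguous. Save two mice for conventional anterograde tracing to confirm terminals in your candidates.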